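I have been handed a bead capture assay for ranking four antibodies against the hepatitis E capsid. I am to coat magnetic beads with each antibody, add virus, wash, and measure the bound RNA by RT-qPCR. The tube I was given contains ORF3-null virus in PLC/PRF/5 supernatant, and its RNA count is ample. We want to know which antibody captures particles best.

Capture requires an accessible capsid, and I cannot infer that from the knockout. These cells shed the mutant abundantly with a membrane around it, so even an excellent antibody could pull down almost nothing. I will treat it like wild type, using 1% sodium deoxycholate at 37°C for 2 hours and keeping the retentate after 50 kDa ultrafiltration. Since I am extrapolating from neutralization, I will first test a known capsid binder and an irrelevant antibody on treated and mock-treated aliquots. Specific capture that rises after treatment would indicate shielding.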